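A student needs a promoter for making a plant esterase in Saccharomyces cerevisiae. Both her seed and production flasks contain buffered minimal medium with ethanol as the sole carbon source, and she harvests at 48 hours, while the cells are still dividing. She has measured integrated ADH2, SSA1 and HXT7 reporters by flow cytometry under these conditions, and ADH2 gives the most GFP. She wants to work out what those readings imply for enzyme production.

Most people would take the brightest promoter, and tracing the origin of the signal shows that they would be right here.

Protein per cell, P, follows dP/dt = s − (μ + k)P, where s is the synthesis rate, μ the growth rate and k the degradation constant. The term s depends on both transcript supply and the capacity to translate it. A reporter ranking should therefore transfer best when test cells and production cells share a physiological history.

That condition fails when readings from ethanol-grown cells are applied to an unfed minimal-medium glucose batch. ADH2 can be tens of times weaker after glucose exhaustion, possibly because protein synthesis is then limited. Her cells, however, grow on ethanol from seed to harvest. They never exhaust glucose, and her readings describe the very state in which they will produce.

She should rank the reporters as usual by N = FL / sqrt(FSC × SSC), using mean fluorescence, forward scatter and side scatter, against a GFP-free control. She can then put the esterase behind ADH2 and confirm growth and enzyme yield.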